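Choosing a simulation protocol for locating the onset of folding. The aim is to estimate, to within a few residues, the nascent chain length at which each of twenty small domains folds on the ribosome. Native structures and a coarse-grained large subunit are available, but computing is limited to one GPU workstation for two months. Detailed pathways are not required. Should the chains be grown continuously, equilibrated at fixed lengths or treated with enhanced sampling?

Equilibrate at fixed lengths. Small domains often fold faster than residues are added, so the equilibrium folding midpoint is usually a good estimate of onset. Affordable continuous growth can shift it later by outrunning folding. It can also inflate native contacts early, apparently because residues crowd together when added faster than the chain diffuses down the tunnel, so don't assume the direction of the bias.

Use a Cα structure-based model with a rigid ribosome trimmed to the tunnel and exit surface. First calibrate each domain's contact strength in bulk, against measured stability where available, because onset depends on it. Scan linkers of about 20 to 60 residues in steps of eight, then refine in steps of two around the transition. At each length, run four replicas, two starting unfolded and two folded where the domain fits. Fit folded fraction against length and bootstrap over replicas for the midpoint's uncertainty.

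That makes roughly 800 runs. Allowing forty days for production gives about seventy GPU minutes each, so benchmark one domain first. Omit interactions among fixed ribosome beads, and try several simultaneous jobs, since small systems rarely fill a GPU.

Where folded and unfolded starts disagree, or you see few transitions, use umbrella sampling along Q or temperature replica exchange at only the three or four lengths nearest the midpoint. Reserve continuous growth for domains known to fold slowly compared with translation, for which equilibrium gives only the earliest likely onset. For those, preserve the real ratio of folding time to addition time, and check that Q while the domain is still in the tunnel matches a few runs grown ten times more slowly. Count lengths from the P-site throughout so the results can be compared with experiment.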